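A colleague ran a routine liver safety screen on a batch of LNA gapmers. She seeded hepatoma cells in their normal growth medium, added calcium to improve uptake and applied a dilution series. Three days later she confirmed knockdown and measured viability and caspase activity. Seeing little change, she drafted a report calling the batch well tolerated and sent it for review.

The report establishes uptake, but its safety conclusion is premature. Normal growth medium contains glucose, on which these glycolytic cells may respond only faintly to a gapmer that is hepatotoxic in mice. She should repeat the dosing for two to five days without glucose, using 10 mM galactose, 10% FBS and 9 mM supplemental CaCl₂. Cells forced to rely on mitochondria can show far clearer death and caspase activation, judged against undosed cells in that medium. Because experience with gapmers is sparse, she should trust negatives only once known toxic and tolerated oligos separate.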